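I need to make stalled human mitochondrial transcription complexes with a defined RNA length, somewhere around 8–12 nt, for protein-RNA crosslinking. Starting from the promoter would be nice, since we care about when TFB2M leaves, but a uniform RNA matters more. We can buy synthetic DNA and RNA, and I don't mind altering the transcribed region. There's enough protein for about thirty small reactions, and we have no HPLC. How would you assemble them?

I'd assemble them on a synthetic RNA/DNA scaffold, which gives the most uniform RNA. It bypasses initiation, though, so save about ten reactions for testing TFB2M release from the promoter.

1. Order a PAGE-purified 12-mer RNA whose last nine bases pair with a roughly 40 nt template, plus a nontemplate strand mismatched across the hybrid. Include one 4-thiouridine where you want the crosslink, and protect it from light.
2. Label the RNA with 32P, then anneal it with template and nontemplate at 1:1.2:1.5, cooling slowly from 75 °C.
3. Incubate 100 nM scaffold with 200 nM POLRMT in 10 µL for ten minutes at room temperature, using 20 mM Tris pH 8, 50 mM NaCl, 10 mM magnesium chloride and 1 mM DTT.
4. Give one aliquot the next NTP at 100 µM. Most RNA should extend by one base on a 20% urea gel.
5. Crosslink at 365 nm on ice for about ten minutes and run SDS-PAGE beside a no-UV control.

For the promoter experiment, keep LSP's first few transcribed bases and redesign the rest so that omitting CTP stalls transcription at 8, 10 or 12 nt. Include TFAM, TFB2M, 4-thio-UTP and a radiolabeled NTP or primer. If you prime, use 5′-32P-labeled AAA (+1 to +3) and check the stalled RNA's length on a gel. Avoid AA, which slips or forms a dead end, and AAG, which primes poorly. Use biotinylated templates on streptavidin beads to wash away abortive RNAs, and confirm that the retained RNA chases, since the shortest complexes may fall apart.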